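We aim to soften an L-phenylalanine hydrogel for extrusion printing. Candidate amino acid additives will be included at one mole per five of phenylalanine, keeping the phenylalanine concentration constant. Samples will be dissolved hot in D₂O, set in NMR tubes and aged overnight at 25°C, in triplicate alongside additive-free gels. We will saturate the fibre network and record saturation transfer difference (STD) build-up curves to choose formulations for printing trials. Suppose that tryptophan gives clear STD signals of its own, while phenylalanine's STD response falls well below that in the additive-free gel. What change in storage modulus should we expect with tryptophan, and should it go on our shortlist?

The first step is to establish what STD measures. Saturation spreads through the fibres, passes to molecules bound at their surfaces and is detected after those molecules return to solution. The response therefore depends on accessible surface, exchange rate, relaxation and the size of the dissolved pool. Assuming no direct irradiation of its resonances, tryptophan's signal shows that it contacts the network reversibly.

The tempting reading is that tryptophan displaces phenylalanine, disrupts packing and softens the gel. Simple dilution is excluded because total phenylalanine is constant, and matched ageing in triplicate makes preparation scatter an unlikely explanation for a large fall. The change can reasonably be treated as real.

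Its cause, however, is ambiguous. Tryptophan could leave less phenylalanine assembled, lowering the STD response and probably the modulus. It could instead stabilise the fibres and slow exchange, or promote thicker bundles with less exposed surface. Either would also lower the response, yet could accompany a stiffer gel. Finally, it could compete for surface sites while leaving the load-bearing structure almost unchanged. All of these are compatible with tryptophan having STD signals of its own. Initial slopes from the build-up curves reduce relaxation bias, but do not separate these cases.

Storage modulus depends on the amount of fibre, its stiffness and how the fibres are connected, none of which is fixed by exchange at their surfaces. Extrusion also depends on yielding and recovery, which STD does not measure.

Neither the direction nor the size of the modulus change follows from these results, and shortlisting tryptophan on them risks selecting an additive that stiffens the gel. Its place should be decided by oscillatory rheology against the additive-free gel, using the printing solvent and identical ageing. It goes on the shortlist only if it lowers the storage modulus and the gel still recovers after shear.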